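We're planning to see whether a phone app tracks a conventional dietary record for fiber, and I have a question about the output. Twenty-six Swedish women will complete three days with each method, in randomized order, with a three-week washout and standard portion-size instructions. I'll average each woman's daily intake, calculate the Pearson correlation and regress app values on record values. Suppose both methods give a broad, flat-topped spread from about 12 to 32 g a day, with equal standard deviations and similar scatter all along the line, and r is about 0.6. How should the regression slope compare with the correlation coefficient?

The relationship I need is that the least-squares slope equals r multiplied by the standard deviation of the app values and divided by that of the record values. This is algebra and doesn't require normality. With equal standard deviations, the ratio is one.

I do want to check whether a few women could be producing the correlation, since there are only 26. That would take points far from the rest, or a couple of unusually large residuals at the ends. A flat spread from 12 to 32 g has a standard deviation of roughly 6 g, putting the extremes only about 1.7 standard deviations from the mean. With similar scatter all along the line, nobody is likely to have that much influence. Even an influential point wouldn't break the equality while the standard deviations remained equal.

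Then I ask what these numbers respond to. Each reflects usual intake, the particular three days sampled, and reporting error. A woman who underreports with both methods could add to the correlation, so tracking the record doesn't prove accuracy. If the app carried no information about the record, though, both slope and r would be near zero, typically within about 0.4 either way at this sample size. Meanwhile, day-to-day variation and error in the record pull the slope below one, even if both methods respond equally to true intake. Neither effect alters the relationship between the two statistics.

So I expect the slope to equal the correlation, at about 0.6 g of app fiber per gram of recorded fiber, with a rough 95% confidence interval of 0.3 to 0.9. If both means are near 22 g, the intercept will be around 9 g. That shallow line is what regression to the mean predicts, and it doesn't by itself show that the app underestimates high intakes or overestimates low ones.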